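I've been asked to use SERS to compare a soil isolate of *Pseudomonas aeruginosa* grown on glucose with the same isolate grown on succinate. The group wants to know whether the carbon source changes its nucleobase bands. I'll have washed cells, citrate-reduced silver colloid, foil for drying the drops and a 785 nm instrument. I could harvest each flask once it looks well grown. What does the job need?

First I need to know that I'm looking at nucleobases. In this species, pyocyanin can dominate washed, dried cells at one culture age and be insignificant earlier and later. It can even be insignificant when the broth is blue-green, so looking at the flasks won't help. If I harvest by eye, I could mistake an age difference for an effect of carbon source.

The timing isn't known for my isolate in these media, so I'll sample both at 3, 6 and 24 hours on three separate days. Each harvest gets adjusted to optical density 0.3 and washed three times in water. Beside the cells I'll run a pyocyanin standard, blank colloid and 60 µL of the last wash, filtered at 0.22 µm and dried with 80 µL of colloid.

Pigment in the wash means more washing and another measurement. Pigment only with cells goes down as cell-associated. If none shows, I'll match against nucleobase standards without calling the isolate a non-producer. Then I'll fix one repeatable harvest time for both media and compare only bands that my standards support.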